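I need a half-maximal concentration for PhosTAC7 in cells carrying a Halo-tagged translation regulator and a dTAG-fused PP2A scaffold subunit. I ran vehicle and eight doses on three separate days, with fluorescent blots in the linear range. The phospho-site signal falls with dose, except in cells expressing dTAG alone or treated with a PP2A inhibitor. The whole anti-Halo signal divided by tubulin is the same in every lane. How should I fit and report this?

You can read the decline as dephosphorylation and fit an ordinary dose-response curve.

A weaker phospho-band misleads when the compound removes the protein carrying the site. Chloroalkane bridges between HaloTag and dTAG can do that. TFEB-Halo, for example, fades without shifting, although the same recruited enzyme works on TFEB through a non-covalent bromoTAG-dTAG bridge. Each target therefore needs its own evidence, and you already have yours. Anti-Halo relative to tubulin is constant, so protein loss cannot explain the decline. Your controls also tie it to the recruited scaffold and to phosphatase activity. Keep your tags and compound, and proceed as follows.

1. Subtract local background from the phospho-site and anti-Halo signals, using consistent boxes that include all mobility forms of the target.

2. Divide the phospho-signal by the anti-Halo signal in each lane.

3. Divide each ratio by the vehicle ratio from the same blot, so that vehicle equals one.

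4. Plot these values against concentration on a logarithmic axis, showing vehicle separately.

5. Fit each day's series to y = bottom + (top − bottom)/(1 + (c/EC50)^h), where c is concentration and h describes steepness.

6. Inspect the residuals and check that your doses reach both plateaus. If the curve is still falling at the highest dose, extend the range or say that the midpoint is poorly defined.

7. Average the three log EC50 values, calculate a confidence interval on that scale, and convert back to concentration.

Report the EC50 together with the treatment time and the maximal fractional reduction, which is 1 − bottom/top. Show a representative blot with the phospho-site, anti-Halo and tubulin panels. The value describes this site at your expression levels, so give the cell line and constructs in the legend.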